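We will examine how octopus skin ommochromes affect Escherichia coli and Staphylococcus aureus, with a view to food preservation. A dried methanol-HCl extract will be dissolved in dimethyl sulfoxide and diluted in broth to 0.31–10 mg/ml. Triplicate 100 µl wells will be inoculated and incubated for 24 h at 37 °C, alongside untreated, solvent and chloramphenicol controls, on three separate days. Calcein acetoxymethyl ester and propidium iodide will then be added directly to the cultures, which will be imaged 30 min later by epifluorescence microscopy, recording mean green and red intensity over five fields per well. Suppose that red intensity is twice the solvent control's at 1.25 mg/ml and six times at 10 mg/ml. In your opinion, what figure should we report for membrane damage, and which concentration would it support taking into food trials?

Propidium iodide brightens when it enters damaged cells and binds nucleic acids, but mean field intensity counts red light from any source. Ommochrome extracts absorb visible light and can fluoresce, and here up to 10 mg/ml remains during imaging. Any pigment signal would rise with dose, just as damage would, and none of the controls contains pigment.

The twofold and sixfold increases therefore give no defensible figure for membrane damage and support no concentration for food trials yet. Image cell-free extract and unstained treated bacteria at each dose, wash cells before staining, and report the percentage that are propidium-positive against a killed control. Choose the trial concentration from viable plate counts.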